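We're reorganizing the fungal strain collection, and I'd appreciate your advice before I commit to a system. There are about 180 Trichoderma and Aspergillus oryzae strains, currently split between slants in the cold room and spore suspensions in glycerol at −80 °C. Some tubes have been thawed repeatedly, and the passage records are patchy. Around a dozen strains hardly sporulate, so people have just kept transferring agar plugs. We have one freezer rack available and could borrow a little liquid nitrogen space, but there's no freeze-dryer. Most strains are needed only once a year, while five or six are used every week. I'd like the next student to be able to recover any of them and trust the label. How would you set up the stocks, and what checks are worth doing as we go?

I'd use a master and working stock system at −80 °C, with liquid nitrogen as backup, and retire routine subculturing.

1. Start with the poor sporulators and irreplaceable strains, then work in batches of about 20. Recover each from its oldest reliable stock, and check morphology and contamination. Purify only mixed cultures, confirming the phenotype afterward.
2. Freeze fresh spores in 15 to 20% glycerol, at roughly 10 million per mL. Make two masters and one working vial per strain, plus 50 small single-use aliquots for each weekly strain. That's about seven 81-place boxes before aliquots, so check your rack's capacity.
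3. For poor sporulators, freeze several young agar plugs per vial in 10% glycerol, cooling at about 1 °C per minute. Give these priority in nitrogen, and keep plugs in sterile water as a second backup.
4. Test recovery of every strain after a few weeks, before discarding anything, and recheck plug stocks annually.
5. Verify engineered strains by diagnostic PCR. For doubtful identities, sequence tef1 for Trichoderma or calmodulin for Aspergillus, although this won't distinguish sibling strains or reliably separate A. oryzae from A. flavus.
6. Print cryolabels with a permanent ID and lot number, linked to a shared record of source, genotype, location and checks. Mark unknown histories as unknown.

Keep one master set in another freezer if you can, and handle only one sporulating strain at a time.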